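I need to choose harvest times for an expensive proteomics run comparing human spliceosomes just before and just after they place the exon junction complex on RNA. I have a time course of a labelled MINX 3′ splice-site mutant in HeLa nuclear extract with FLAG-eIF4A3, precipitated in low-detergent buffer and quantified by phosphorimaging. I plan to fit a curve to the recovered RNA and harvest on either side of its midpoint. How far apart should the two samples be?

Bands like yours arise whenever anything links labelled RNA to the bait. In low detergent, that includes both eIF4A3 clamped on RNA and eIF4A3 simply recruited, probably by spliceosomal proteins. Your curve may therefore rise ahead of deposition, and your later sample could be taken too early.

Remeasure it in 1% Empigen BB, which removes the recruitment signal. Once MAGOH–Y14 has locked eIF4A3 shut, the complex tolerates this detergent with no crosslinking. Y14 therefore works as a confirming bait, although it binds RNA indirectly.

1. Use your mutant and normal MINX, each with its full first exon and with one of about 15 nucleotides, too short for deposition. Include intronless RNA.
2. Start reactions with wild-type FLAG-eIF4A3, FLAG-Y14 or tag-only extract already present, because subunits scarcely swap afterwards. Sample over about two hours.
3. Split every sample. Precipitate half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the remainder, include 1% Empigen in binding and all washes.
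4. Release the RNA with proteinase K, extract it and run it next to about 12% of the input. Recovery equals the input fraction loaded × (pulldown − tag-only signal) ÷ input signal.
5. Inspect the final time point. Full-exon RNA, stalled or spliced, should come down with either bait in either buffer. Short stalled RNA should require eIF4A3 and mild buffer. Short spliced and intronless RNAs should be near background.
6. Plot the Empigen recoveries. Harvest just before they rise and again as they level off for both baits.

The assay has only qualitative support from one substrate family, so compare buffers on normal spliced mRNA to estimate your losses, and do not read the plateau as absolute occupancy. Purify the actual proteomics samples gently, since you want to keep their looser partners.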